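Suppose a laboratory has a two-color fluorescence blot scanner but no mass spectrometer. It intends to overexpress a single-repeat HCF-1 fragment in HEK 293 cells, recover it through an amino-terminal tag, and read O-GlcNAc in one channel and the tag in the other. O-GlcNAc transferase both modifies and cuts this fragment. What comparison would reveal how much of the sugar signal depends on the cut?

Most people would first replace the cleavage-site glutamate and compare that mutant with wild type. Writing down what produces the signal shows why this falls short.

1. Within the scanner's linear range, sugar fluorescence reflects protein amount times detectable sugar per molecule, while tag fluorescence reflects protein amount. Their ratio, R, is therefore an index of glycosylation.
2. Assume, for bookkeeping, that effects multiply. Then R(mutant)/R(wild type) = C × M, where C is the effect of losing cleavage and M is every other effect of the mutation. One ratio cannot determine both.
3. The usual comparison silently sets M to 1. Yet in this system, mass spectrometry shows that even glutamine or aspartate at the cleavage site lowers upstream glycosylation, while other ways of preventing cleavage barely change it. Thus M is below 1, and its effect gets credited to C. Enzyme trapping is the probable cause, but the argument does not require it.
4. Choose a mutation with M near 1. Change repeat threonines 17, 19, 21 and 22 to alanine and retain glutamate 10. This disrupts docking at the repeat, while the upstream region still binds the enzyme by itself.
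5. Obtain a second estimate by deleting the whole recognition sequence, docking residues included. Agreement between the two supports reading their ratios as C.
6. Express all constructs at matched levels, confirm that neither control is cut, and calculate R separately for each mutant, the wild-type precursor and its tagged product. Similar values put C near 1.

Carrying this over to a blot assumes that the antibody signal tracks upstream glycosylation. The effect is best established for one peptide, whereas a blot pools sites, so include a glutamate mutant lane to check whether the drop is visible here. Estimate the contribution of cleavage from the docking mutant, and confirm it with the deletion.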